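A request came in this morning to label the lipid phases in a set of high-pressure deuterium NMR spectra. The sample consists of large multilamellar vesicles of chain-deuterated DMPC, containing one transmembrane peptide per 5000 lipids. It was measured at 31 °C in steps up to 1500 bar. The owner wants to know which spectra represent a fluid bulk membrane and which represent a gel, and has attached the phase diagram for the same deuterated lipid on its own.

Does the peptide make that diagram unsuitable? I would worry in a 10 nm nanodisc, where a small protein has only about four lipid shells around it. Simulations suggest that two of those remain disordered, and the rest can need some 600 bar of extra pressure to gel.

Here there are 5000 lipids for each peptide, in extended bilayers. Two shells around a single helix hold a few dozen lipids, which is around one percent of the total. Nearly all the signal comes from lipid far from any peptide, and that bulk lipid is what I have been asked about. I can use the attached diagram without an offset.

I will read off the main transition pressure at 31 °C, keeping to the deuterated lipid's values because deuteration lowers the melting point by a few degrees. I will label spectra below that pressure as fluid and those above it as gel, checking that the resolved fluid pattern gives way to a much broader one. Any spectrum containing both patterns will be marked as transitional.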